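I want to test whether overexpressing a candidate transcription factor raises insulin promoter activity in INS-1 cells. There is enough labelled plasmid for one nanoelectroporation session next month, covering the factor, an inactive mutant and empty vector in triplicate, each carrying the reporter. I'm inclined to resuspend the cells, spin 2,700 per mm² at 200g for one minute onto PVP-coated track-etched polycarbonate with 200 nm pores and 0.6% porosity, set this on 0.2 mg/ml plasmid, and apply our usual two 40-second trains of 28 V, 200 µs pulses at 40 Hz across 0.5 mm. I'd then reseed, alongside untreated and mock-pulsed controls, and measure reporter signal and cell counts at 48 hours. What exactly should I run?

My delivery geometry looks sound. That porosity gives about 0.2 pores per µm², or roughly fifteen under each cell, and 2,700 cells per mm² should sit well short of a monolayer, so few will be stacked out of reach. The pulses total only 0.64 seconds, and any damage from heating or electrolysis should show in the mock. The coating deserves a harder look. PVP limits sticking, yet the field is focused onto a cell only where it lies tightly over a pore. Can a one-minute spin make that contact? I can't calculate the answer, and have only a small amount of experimental data on surfaces to go on. INS-1 cells pulsed soon after spinning receive almost no plasmid on PVP or bare polycarbonate, and fibronectin doesn't appear to help on that timescale. Alumina gives much better delivery, with rapid adhesion the likely explanation.

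I'll therefore order the same membranes with about 12 nm of alumina, applied by atomic layer deposition at 90 °C. Before touching the labelled stock, I'll pulse ordinary GFP plasmid into cells on both alumina and PVP to check the difference. The nine transfections will then go on alumina at 0.2 mg/ml with our usual spin and pulses, beside untreated and mock-pulsed cells. At 48 hours I'll count attached cells and compare reporter per cell against both mutant and empty vector.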